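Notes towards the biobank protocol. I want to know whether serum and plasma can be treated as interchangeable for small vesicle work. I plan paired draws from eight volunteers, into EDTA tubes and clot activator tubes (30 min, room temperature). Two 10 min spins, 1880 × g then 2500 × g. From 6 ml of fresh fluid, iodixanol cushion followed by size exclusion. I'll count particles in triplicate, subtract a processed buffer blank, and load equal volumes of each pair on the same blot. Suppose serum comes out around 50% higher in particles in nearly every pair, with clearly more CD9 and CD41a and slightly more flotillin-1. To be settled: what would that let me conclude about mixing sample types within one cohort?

Each volunteer is their own control, and both fluids get the same starting volume, spins and purification. A rise of around 50% in nearly every pair, counted in triplicate and blank-corrected, would therefore point to a systematic effect of sample type. Equal-volume loading is the right comparison, since it shows what is recovered per millilitre of fluid.

Particle counts can include residual lipoproteins, but the higher CD9 and flotillin-1 support a real increase in vesicles. CD41a indicates the likely source. Platelets are rich in both CD41a and CD9, and they shed vesicles when activated during the 30 minutes of clotting, whereas EDTA largely prevents this. A smaller rise in flotillin-1, which is shared by vesicles from many cell types, fits the addition of one subpopulation.

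Could the clot also be trapping vesicles? It may hold some, but that would lower the serum yield, and serum is the higher of the two. Any trapping would only mean that release during clotting is somewhat greater than the net difference I measure. It cannot explain the excess or make the two fluids equivalent.

The markers rise by different amounts, so the composition changes as well as the number. Dividing serum results by 1.5, or normalising to particle count, would not remove that difference. In a mixed cohort it would add scatter, and if cases and controls had different proportions of serum samples, it could masquerade as a disease signal.

I could conclude that serum and plasma are not interchangeable for small vesicle work with this preparation. The protocol should specify one sample type per cohort, with fixed handling, and any existing serum and plasma collections should be analysed separately. For studying vesicles as they circulate, I will specify EDTA plasma.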